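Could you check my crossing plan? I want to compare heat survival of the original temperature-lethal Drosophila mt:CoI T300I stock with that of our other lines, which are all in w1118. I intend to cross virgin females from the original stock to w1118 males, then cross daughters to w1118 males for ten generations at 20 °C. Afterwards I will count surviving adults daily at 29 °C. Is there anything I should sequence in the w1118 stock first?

No, your crosses can start as they are. T300I does lose its lethality when it is remade in mtDNA with proline at CoIII residue 109, since the lethal phenotype requires leucine there. That matters when a different maternal line supplies the mitochondrial genome. In your scheme, every mother descends through females from the original mutant. She passes on that entire genome, with T300I and leucine 109 together, so the males' CoIII residue has no bearing on the result.

Collect virgins from the mutant line in each generation and mate them to fresh w1118 males. Label the vials so that nobody reverses the cross. Stay at 20 °C, where the mutants are healthy, and prepare controls without T300I in the same nuclear background. After the tenth generation, make your routine check of the mutation and shift age-matched adults to 29 °C, where you should expect the mutants to die within five days.

Skip genotyping the males' mtDNA and set up the first cross.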